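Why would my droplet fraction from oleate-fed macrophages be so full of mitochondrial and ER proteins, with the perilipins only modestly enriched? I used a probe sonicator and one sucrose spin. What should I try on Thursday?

The sonicator is the likeliest culprit, because it breaks droplets and shreds organelles into fragments that stick to them. A single spin then carries these over.

- On Thursday, swell cells for 10 to 15 minutes in ice-cold hypotonic buffer with protease inhibitors, then give about 20 Dounce strokes, checking lysis microscopically.
- Clear at 1,000 g for 10 minutes, keeping any floating fat. Adjust to 20% sucrose, overlay with 5% sucrose and then buffer, and spin at about 28,000 g for 30 to 60 minutes.
- Collect the top layer in minimal volume and refloat twice.

Blot each stage for PLIN2, calnexin and TOM20 alongside your old preparation. If contamination persists, try nitrogen cavitation and a 0.5 M NaCl wash, though some ER will remain through real contacts. If PLIN2 is weak even in lysate, check oleate loading with BODIPY.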